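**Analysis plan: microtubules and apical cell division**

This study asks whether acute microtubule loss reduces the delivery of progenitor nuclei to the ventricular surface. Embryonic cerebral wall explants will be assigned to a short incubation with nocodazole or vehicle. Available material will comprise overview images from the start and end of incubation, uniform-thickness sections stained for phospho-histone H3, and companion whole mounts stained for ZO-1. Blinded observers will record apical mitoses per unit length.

**Primary outcome.** Groups will be compared on expansion-corrected density. Nocodazole can flatten the wall and extend its apical surface about 1.2–1.3-fold, so raw density could fall by around 20% with mitotic number unchanged.

**Calculation.** Observers will follow the apical contour between the same landmarks at both time points, in the direction of sectioning. The factor s will equal the treated end/start length ratio divided by the corresponding vehicle ratio. Each treated explant will be scored as s × 100 × count / traced μm.

**Verification.** Because evidence for expansion is mixed across laboratories, no value will be assumed. Wall thickness and ZO-1 outline area will provide independent checks. If outline areas indicate equal spreading in both surface directions, s² will replace s, even if this reverses the effect.

**Reporting and inference.** Raw density, s and corrected density will appear together. Confidence intervals will come from resampling embryos and recalculating s each time. A residual reduction will be described as compatible with impaired apical migration. Arrival rates will not be inferred without live tracking, since the drug can also prolong mitosis.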